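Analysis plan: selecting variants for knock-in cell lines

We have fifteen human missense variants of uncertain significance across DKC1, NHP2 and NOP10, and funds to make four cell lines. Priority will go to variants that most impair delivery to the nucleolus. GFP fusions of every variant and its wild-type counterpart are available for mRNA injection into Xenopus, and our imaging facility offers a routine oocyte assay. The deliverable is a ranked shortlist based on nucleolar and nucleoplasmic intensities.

The ranking depends above all on using cells in which each wild-type protein accumulates. Full-grown oocytes offer only finished nucleoli. Tagged Nhp2 and Gar1 concentrate in them, but Dkc1 and Nop10 show no detectable buildup, possibly because resident cores rarely give up their places. An oocyte-only screen could thus make harmless DKC1 variants look defective against a Gar1 standard, or damaging ones look normal against an equally diffuse wild type.

1. Assign DKC1 to embryos, where dyskerin does localize, and NHP2 to oocytes. Pilot NOP10 in both. These expectations rest on limited evidence, and embryo localization of Nop10 is not established, so verify every human wild-type fusion before injecting variants.

2. Deliver 100–500 pg of mRNA to one- or two-cell embryos, settle on the smallest dose that images clearly, and examine them after gastrulation, about a day later. Give oocytes about 1 ng and one to three days. Include Gar1 as a positive control in each batch.

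3. Confirm that the fusions are intact and nuclear. Record degradation and failed nuclear import separately.

4. In unwashed nuclei, calculate E = (nucleolar intensity − background) / (nucleoplasmic intensity − background).

5. Proceed with a gene only if its wild-type E is clearly greater than one. If it fails in oocytes despite a working control, move the same construct to embryos, since raising the dose is unlikely to help. If both fail, report its variants as not assessable.

6. Calculate retained targeting as (variant E − 1) / (wild-type E − 1), matching host, batch and expression level. Summarize by oocyte or embryo, and repeat with independent females.

7. Rank variants within each gene, and shortlist four with large, reproducible losses. Do not compare raw ratios between oocytes and embryos.

8. State that normal localization does not establish that a variant is benign, because endogenous protein may conceal a defect and other functions remain untested.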